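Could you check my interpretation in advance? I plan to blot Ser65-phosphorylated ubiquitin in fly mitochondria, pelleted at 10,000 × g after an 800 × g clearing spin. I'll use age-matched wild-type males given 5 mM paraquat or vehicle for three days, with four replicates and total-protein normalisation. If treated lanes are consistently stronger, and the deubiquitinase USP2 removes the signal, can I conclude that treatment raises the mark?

You are keeping one fraction to learn about the animal, which can mislead if the material of interest goes preferentially into another. That happens with untreated parkin-null flies. Their mark accumulates on chronically swollen, disrupted mitochondria that probably sediment abnormally, so enrichment hides most of the increase and whole-animal detergent lysate is needed.

Your flies, however, are wild types responding to paraquat, and mitochondrial fractions are known to recover that signal. The USP2 result would also establish that the antibody is seeing ubiquitin.

So yes, you could conclude that paraquat raises mitochondrial Ser65-phosphorylated ubiquitin. Keep both spins as planned, load equal protein from the pellets, and report the normalised difference across your four replicates.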